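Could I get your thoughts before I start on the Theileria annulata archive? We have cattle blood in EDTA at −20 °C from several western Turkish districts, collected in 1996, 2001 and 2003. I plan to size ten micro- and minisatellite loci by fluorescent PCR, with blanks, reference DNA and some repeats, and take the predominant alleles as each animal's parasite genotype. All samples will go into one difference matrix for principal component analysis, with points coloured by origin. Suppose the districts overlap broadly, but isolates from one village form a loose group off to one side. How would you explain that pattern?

Your village group implies that those isolates share alleles more often than the rest do, so I would first consider whether anything besides location could cause that.

Collection year could, if the village was sampled in only one season. However, allele frequencies would need to shift appreciably at several loci within seven years. In an endemic area, persistent carrier cattle hold a large, diverse parasite reservoir that buffers drift, and mutation is too slow to move a whole population that far. A regional change should also displace other samples from the same year. I think this explanation is unlikely, and recolouring the plot by year will check it.

Mixed infections also deserve thought, because cattle commonly carry several genotypes and the predominant alleles may form a composite that belongs to no single parasite. That limits claims about clones or linkage. Still, those alleles broadly sample what is common locally, so the error should mostly blur groups. It is unlikely to create one confined to a village.

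I would read the pattern as modest local differentiation within a diverse, well-mixed regional population. Cattle movement and recombination in ticks keep the districts overlapping, while that village probably has a partly self-contained transmission cycle, with related parasites circulating among its herds and Hyalomma ticks, perhaps from a limited set of founders. The looseness fits related, recombining parasites better than a single clone. You can support this by estimating the village's FST against its neighbours, within a year where possible, and checking whether the group spans several farms.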